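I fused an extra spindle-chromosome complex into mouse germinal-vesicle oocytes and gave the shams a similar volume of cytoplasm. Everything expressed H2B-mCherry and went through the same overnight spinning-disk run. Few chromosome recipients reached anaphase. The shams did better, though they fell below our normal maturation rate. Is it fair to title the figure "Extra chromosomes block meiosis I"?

That title needs evidence from unfilmed oocytes. Added chromosomes may increase susceptibility to imaging stress, which identically filmed shams would not cancel. Their weak maturation is itself a warning.

Next time, keep half of each group in the incubator, with the same reporter injection and fusion procedure. Score polar bodies in all four groups simultaneously, and verify segregation on chromosome spreads. Only a deficit that persists off the microscope supports an intrinsic block. Meanwhile, use "Fewer recipients enter anaphase during live imaging" and mention possible sensitization in the legend.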